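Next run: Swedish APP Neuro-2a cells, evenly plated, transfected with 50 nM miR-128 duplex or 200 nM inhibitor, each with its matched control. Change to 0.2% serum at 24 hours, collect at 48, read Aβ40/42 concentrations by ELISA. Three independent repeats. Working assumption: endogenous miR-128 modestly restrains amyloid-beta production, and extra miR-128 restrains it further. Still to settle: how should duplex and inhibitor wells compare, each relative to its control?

Duplex wells should contain less Aβ40 and Aβ42 than their control, and inhibitor wells should contain somewhat more than theirs. The inhibitor effect will probably be the smaller of the two.

The duplex raises miR-128 well above its endogenous level, adding to the restraint on production. The inhibitor can only remove the restraint already present, which is assumed to be modest, so a small rise could be hard to resolve with three repeats. Changing the medium at 24 hours clears the peptide made before the oligonucleotides had much effect, and the ELISA then reads what accumulates over the following day. Each treatment is compared with its own control because 50 nM and 200 nM impose different transfection loads.

Since miR-128 can restrain growth, could duplex wells read lower simply because they hold fewer cells? The wells start evenly plated, the duplex needs part of the first day to deplete its targets, and the second day is spent in 0.2% serum, where division slows in all wells. That leaves little room for a large growth difference. Substantial cell death would be needed to open one up, and nothing here points to that. Any cell loss would also deepen the predicted fall, and any extra growth with the inhibitor would add to the predicted rise, so neither would reverse the comparison.

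With each matched control set to 100%, expect the duplex below 100% and the inhibitor modestly above it, for both peptides.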